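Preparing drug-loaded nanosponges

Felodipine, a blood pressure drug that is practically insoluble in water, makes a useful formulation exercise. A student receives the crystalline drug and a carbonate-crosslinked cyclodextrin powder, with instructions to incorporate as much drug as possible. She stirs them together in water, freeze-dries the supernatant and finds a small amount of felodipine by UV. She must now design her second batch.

Her priority should be to dissolve the drug completely, which appears to matter more than water's stronger cavity binding. Provided the polymer stays insoluble and does not turn sticky, she should stir it at 5 mg/mL in absolute ethanol containing 10 mg/mL felodipine for 48 hours in darkness. She should then filter off and dry the solid, since taking the supernatant abandons settled, loaded particles. Together these changes can multiply loading by about ten. Their generality is uncertain, so parallel batches in water and 50% ethanol should guide her final choice.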